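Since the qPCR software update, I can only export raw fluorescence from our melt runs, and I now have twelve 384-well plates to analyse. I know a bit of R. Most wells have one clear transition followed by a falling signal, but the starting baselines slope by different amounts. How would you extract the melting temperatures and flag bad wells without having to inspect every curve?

I'd take Tm from the smoothed derivative peak, which tolerates sloping baselines and the falling tail.

1. Reshape to plate, well, temperature and fluorescence, then group by plate and well.
2. Differentiate with signal::sgolayfilt(y, p = 3, n = 11, m = 1), adjusting n (always odd) to span about 3 to 5 °C.
3. Find the tallest positive peak, excluding the run's ends, and refine it by parabolic interpolation.
4. Flag amplitudes below 20% of the control median, high starting fluorescence, second peaks above a third of the main one, and replicates over 1 °C from their median.
5. Plot the flagged wells, twenty random passes and a Tm heatmap per plate.

Tune these thresholds on one plate first. For awkward curves, DSFworld fits models that handle multiple transitions.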